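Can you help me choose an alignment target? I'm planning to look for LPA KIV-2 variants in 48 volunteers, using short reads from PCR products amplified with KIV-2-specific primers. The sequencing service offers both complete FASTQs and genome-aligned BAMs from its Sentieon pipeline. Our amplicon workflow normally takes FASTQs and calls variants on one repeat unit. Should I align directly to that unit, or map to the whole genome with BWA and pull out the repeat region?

Reads from repeat-specific amplicons have already been selected by the primers, so they need no selection by mapped position. Align your FASTQs directly to the single unit, as you normally do.

The first genome alignment matters when it is used to pick repeat reads out of a larger mixture, as with exomes. There, a provider's pipeline that differs from the validated one can lower accuracy, because realignment cannot retrieve reads that extraction missed. Sending exome reads straight to the unit also fails, giving many false calls at LPA. Neither problem applies to your KIV-2-specific products, and the service's Sentieon alignment never enters your analysis.

Run your usual read quality checks, align each volunteer's reads to the unit, and exclude primer-derived bases from calling. Check coverage across the amplicons, then call variants with your established settings for low fractions, since a variant may sit in only one of many copies.

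Mapping to the genome would add an unnecessary selection step. Download the FASTQs and use the direct route.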